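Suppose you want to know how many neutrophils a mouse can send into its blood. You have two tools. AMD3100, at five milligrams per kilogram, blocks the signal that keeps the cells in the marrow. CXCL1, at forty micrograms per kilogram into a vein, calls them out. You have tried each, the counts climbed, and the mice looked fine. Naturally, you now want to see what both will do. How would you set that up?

Put twenty minutes between the syringes, and start with AMD3100. Why wait? Because those doses arriving together can kill a mouse quickly, even a wild-type one, while that pause has been tolerated. You should then see ten to fourteen times the resting count. That's roughly additive, at best about double what either tool gives you. Now, the evidence for those deaths is scant, and labs get differing results, so yours might too. Try the spaced injections on a few mice, settle your humane endpoints beforehand, and watch them the whole time.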